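Can replication remove a difference that arises before an assay begins? Acinetobacter baumannii grown without shaking goes on to coat glass with far more biofilm than a shaken culture diluted to the same density. Repeating the assay only measures that gap more precisely. Whenever cells retain the effects of earlier conditions, each replicate inherits them afresh.

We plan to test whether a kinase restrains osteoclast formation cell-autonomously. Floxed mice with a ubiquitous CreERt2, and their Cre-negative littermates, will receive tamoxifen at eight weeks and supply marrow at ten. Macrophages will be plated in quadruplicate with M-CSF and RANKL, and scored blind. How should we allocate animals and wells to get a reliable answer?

Each mouse serves as a starter flask, and every knockout donor exposes its precursors to a mutant body for a fortnight. Any resulting priming would recur in every replicate and look like cell autonomy. Unlike shaking, this exposure cannot be equalised while the gene is deleted throughout the body in only one group of donors.

Global deletion can increase osteoclast formation even when deletion in culture has no detectable effect, so spend the animals on a paired design. Leave both genotypes uninjected, and divide each mouse's macrophages between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours. Confirm deletion, add RANKL, and average the wells to obtain one treated-minus-vehicle difference per mouse. Compare those differences between genotypes, using their scatter in a pilot to set the number of donors.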